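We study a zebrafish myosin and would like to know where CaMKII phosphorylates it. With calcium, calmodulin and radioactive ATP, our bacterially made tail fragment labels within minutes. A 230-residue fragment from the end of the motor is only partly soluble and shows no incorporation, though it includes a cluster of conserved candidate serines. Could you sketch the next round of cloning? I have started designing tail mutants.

Add shorter motor constructs to that order. Poor folding can silence a bacterial fragment even when a piece within it is readily phosphorylated. Center roughly 120 residues on the cluster, placing the ends in loops, check solubility, and compare labeling per mole with the parent fragment. If it stays blank, trim or shift it, and set the region aside only once short, soluble pieces fail. Any repeatable CaMKII-dependent signal earns the conserved motor serines the same priority as your tail sites. Verify hits in native myosin, where those residues might be buried.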